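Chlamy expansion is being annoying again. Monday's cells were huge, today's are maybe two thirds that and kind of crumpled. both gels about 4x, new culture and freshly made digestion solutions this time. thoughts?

My bet is leftover cell wall holding the cells back while the gel expands normally.

1. The new culture may have tougher walls or retained mother walls. Check for clumps, confirm it's the same strain (especially if Monday's was wall-deficient), and harvest in log phase at the same point in the light cycle. Autolysin before fixation should help.
2. The fresh solutions may be weak. Check enzyme stock, concentration, pH and incubation temperature, then remake them.
3. Heavier fixation can also restrict expansion, so match Monday's timing.

If you have Monday's fixed cells, run both batches with today's solutions. Both failing implicates the solutions, while only today's failing implicates the culture or fixation. Don't take measurements from the crumpled cells, as the gel's 4x won't apply.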